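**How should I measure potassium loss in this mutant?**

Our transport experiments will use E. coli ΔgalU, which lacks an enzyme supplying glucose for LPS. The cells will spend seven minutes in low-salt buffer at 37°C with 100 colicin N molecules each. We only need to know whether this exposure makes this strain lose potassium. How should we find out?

**Best answer**

Salt can stop colicin N binding LPS, but your buffer is low in it.

A supposedly disabled pathway is more interesting, because leftover activity can have large effects. T7 expression plasmids, for instance, can make useful protein in hosts without T7 polymerase. Likewise, ΔgalU probably retains some receptor, and responds almost normally where the transferase mutants ΔwaaG and ΔwaaF stay flat.

That misleads only if you treat the strain as receptor-free. You are asking what these cells do, so any residual receptor belongs in your answer.

Simply record treated and untreated ΔgalU with a potassium electrode. Load the washed cells with potassium for about five minutes, add colicin once the baseline is steady, and subtract untreated drift. Run three independent cultures, and expect substantial loss.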